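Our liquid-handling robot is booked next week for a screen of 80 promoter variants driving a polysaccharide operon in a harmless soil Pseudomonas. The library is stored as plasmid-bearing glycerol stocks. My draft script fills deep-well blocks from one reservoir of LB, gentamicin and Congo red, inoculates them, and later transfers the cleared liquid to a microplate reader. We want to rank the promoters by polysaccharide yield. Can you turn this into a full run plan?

Use two separate reservoirs, one with gentamicin for the starter block and one with Congo red for the assay block. Mixed together, they can form a precipitate that the reader will report as polysaccharide binding. Reference wells filled with the same mixture cannot reliably repair the ranking, since the soluble dye supply shrinks and cells may shift how much is lost.

1. Before the booking, incubate and centrifuge cell-free dye wells with and without each planned supplement. Reject any assay recipe that leaves red deposits or loses absorbance. The gentamicin evidence is only a qualitative finding in liquid LB, so judge other antibiotics individually.
2. Grow the library and an empty-vector control overnight with gentamicin.
3. Centrifuge the starter block, aspirate the spent broth, and resuspend in plain LB so that little drug travels onward.
4. Seed replicate wells at OD600 0.05 in LB containing 40 µg/mL Congo red and any inducer. Add cell-free dye wells to each block, and run a parallel dye-free block for growth and background. None of these wells gets gentamicin.
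5. Keep the blocks side by side without shaking, then pipette to break up pellicles.
6. Clear the samples. Tubes take five minutes at 14,000 × g, but blocks generally need a longer spin within their lower rated limit. Check that the liquid is clear.
7. Transfer equal volumes to a reading plate and record A490 against LB.
8. Have the script compute percent bound as 100 × [1 − (S − B)/C], using the test well for S, its dye-free partner for B, and the cell-free dye wells for C. Adjust for biomass where growth varies.
9. Spread dispersed endpoint samples from high, low and control wells on agar with and without gentamicin, and divide the first count by the second to obtain plasmid retention.

A strong promoter can rank low if its plasmid is lost. Should retention be poor or variable, use a shorter run, integrated constructs, or another marker whose antibiotic clears the first step.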